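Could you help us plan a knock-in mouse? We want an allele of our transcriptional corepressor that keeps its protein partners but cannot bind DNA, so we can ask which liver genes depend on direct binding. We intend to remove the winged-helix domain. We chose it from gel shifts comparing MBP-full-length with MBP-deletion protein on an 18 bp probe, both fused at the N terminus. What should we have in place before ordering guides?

First establish that the protein your mouse will make, which has no MBP, really fails to bind DNA. MBP could be masking a backup binding surface that matters only once the winged helix is gone. The mouse protein would then still bind, and you would misread unchanged genes as independent of DNA binding.

1. Cleave MBP from both proteins and purify away MBP, protease and remaining fusion.
2. Measure KD for the fused and cleaved pairs on 20, 40 and 60 bp probes, matching buffer and GC content. Length alone can change the verdict.
3. At each length, divide deletion KD by full-length KD. If this ratio changes beyond replicate error after cleavage, base the allele on the cleaved pair.
4. Compare chromatin association of untagged versions in cultured liver cells lacking the endogenous protein, using an antibody that recognizes both. Check partner binding and oligomerization too.

Order guides if binding is lost throughout and the partners are retained. If it only weakens, map the remaining DNA contacts and redesign the allele before breeding anything.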